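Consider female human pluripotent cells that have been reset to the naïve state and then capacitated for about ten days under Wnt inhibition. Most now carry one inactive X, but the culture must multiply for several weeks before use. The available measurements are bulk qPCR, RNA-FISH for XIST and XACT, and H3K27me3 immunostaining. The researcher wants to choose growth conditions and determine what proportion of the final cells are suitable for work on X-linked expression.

The procedure follows from what each chromosome contributes to the measurements.

1. An inactive X is coated with XIST and enriched for H3K27me3, producing an overlapping cloud and domain. When inactivation erodes, both disappear. The chromosome itself remains, so a karyotype reveals nothing.

2. The active X expresses XACT. An eroded X does too, but so can a newly inactivated one. Biallelic XACT therefore occurs in both acceptable and eroded cells and cannot distinguish them.

3. It follows that the markers must be read in the same nucleus. Calculate the eroded fraction as E/N, where N is the number of scorable nuclei and E counts those with no XIST cloud, no H3K27me3 domain and biallelic XACT. Calculate the inactive fraction as I/N, where I counts those with an overlapping cloud and domain.

4. Bulk RNA reflects both how many chromosomes express a gene and how strongly they do so. Thus total XACT can fall as E/N rises. Bulk XIST is useful for following loss, but cannot prove silencing because naïve cells also make it. Save baseline RNA, assay XIST every few passages, and count nuclei initially, at about three weeks and at harvest.

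5. The final fraction depends on how quickly erosion accumulates, making the medium the main decision. One might predict that continuing Wnt inhibition with XAF (XAV939, Activin A and FGF2) would be protective. However, conditions that accompany the establishment of silencing need not maintain it. XIST can be lost altogether within about seven weeks in XAF while persisting in E8. Therefore, expand in E8, with daily feeding on Geltrex at 5% oxygen.

6. That preference is empirical, unexplained and based on one line. For another line, divide a capacitated batch between media and compare E/N over time.

7. Erosion still accumulates eventually in E8 and is not repaired by it. Hence, bank at the end of capacitation, harvest early and return to the bank when E/N keeps increasing.

8. These markers describe whole chromosomes, so confirm particular genes by nascent RNA-FISH or single-cell allelic expression. They establish neither random inactivation nor intact imprints, most of which resetting removes.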